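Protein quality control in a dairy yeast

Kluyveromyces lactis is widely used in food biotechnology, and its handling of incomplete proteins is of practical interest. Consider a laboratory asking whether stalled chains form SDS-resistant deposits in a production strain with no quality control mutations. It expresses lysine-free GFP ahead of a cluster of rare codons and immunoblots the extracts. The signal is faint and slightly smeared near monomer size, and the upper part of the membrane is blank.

A quick reading would credit this species with resisting aggregation, when the reporter may simply be unable to reveal it. In Saccharomyces cerevisiae, lysine removal lets stalled chains avoid Ltn1 and acquire Rqc2's alanine-threonine tails. However, GFP without lysines accumulates poorly, and tailing can occur with no aggregates visible in plain extracts.

The better starting point is a carrier that withstands lysine loss. Replace all lysines in HA-tagged Protein A ZZ with arginine, using the host's preferred codons. Follow it with a hammerhead ribozyme and in-frame GFP, omitting any intervening stop. Before interpreting this construct, compare stop-codon controls with and without lysines. A markedly weaker lysine-free band means that the carrier is unsuitable in this host.

Clear lysates for five minutes at about 1,000 g, boil in SDS and transfer the entire gel. Aggregates migrate far more slowly than tailed monomers, and both should depend on RQC2.

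The design rests on qualitative evidence from S. cerevisiae that does not separate carrier from stall effects. Run that species alongside as a positive control before trusting a negative result.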